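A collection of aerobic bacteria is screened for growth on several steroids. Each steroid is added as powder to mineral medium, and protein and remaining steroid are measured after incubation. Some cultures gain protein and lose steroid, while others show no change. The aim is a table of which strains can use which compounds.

Growth requires both the enzymes to degrade a steroid and a form of delivery that suits the cells. A positive flask establishes both. A negative flask cannot say which was missing.

If suitable delivery followed water solubility, growth on cholesterol would vouch for the more soluble testosterone. However, a strain can use cholesterol unaided and still need a carrier for testosterone. Delivery must therefore be tested for each strain–steroid pair.

If carriers were interchangeable, adding one would suffice. However, some pairs need methyl-β-cyclodextrin and others need tyloxapol, for reasons that remain unsettled. Each negative therefore needs three conditions: no carrier, cyclodextrin and tyloxapol, at levels the strain tolerates.

Protein can also come from the inoculum or growth on the carrier, and steroid can be lost without cells. Each condition thus needs two matched controls:

Net growth = protein with steroid − protein without steroid.

Fraction removed = 1 − (steroid in whole culture ÷ steroid in uninoculated control).

Reproducible growth with removal in any one condition establishes use. Repeat remaining negatives all three ways with an extra growth substrate before reporting metabolism as not detected under those conditions.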